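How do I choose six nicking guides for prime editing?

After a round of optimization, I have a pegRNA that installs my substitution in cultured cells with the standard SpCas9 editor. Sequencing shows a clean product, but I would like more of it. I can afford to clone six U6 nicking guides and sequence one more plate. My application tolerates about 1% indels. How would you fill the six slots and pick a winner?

Give the first slots to guides that match only the edited allele, and look for them at NAG PAMs as well as NGG.

These PE3b guides nick mostly once editing has happened, avoiding the simultaneous nicks that make ordinary PE3 prone to indels. Because they must overlap the edit, a default NGG search often returns none. SpCas9 uses NAG weakly, but sometimes well enough, and admitting it roughly doubles your options.

1. Prepare the sequence before and after editing. In the latter, list all 20-base protospacers followed by either PAM on the strand opposite the pegRNA protospacer.
2. Label a hit PE3b if editing alters its protospacer or creates its PAM. Keep it even if the nicks are only a few bases apart.
3. Prioritize new PAMs and edits within roughly ten bases of the PAM, because distant mismatches are often tolerated. Choose NGG between equally selective guides. Converting NAG to NGG gives incomplete selectivity, since the original can already be nicked.
4. Use any leftover slots for NGG PE3 guides nicking about 40–100 bases away in either direction.
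5. Where a spacer lacks an initial G but has one second, consider dropping the first base for U6. This is extrapolated from pegRNAs.
6. Sequence replicates, including untreated and pegRNA-only samples. Compute correction as (treated − baseline)/(1 − baseline), where each term is the fraction of correct reads without indels.
7. Of the guides under 1% indels, take the best correction-to-indel ratio, provided it improves correction over the pegRNA alone. A guide that does nothing will also look clean. If none passes, skip the nick.

For clean but insufficient editing, try non-nicking guides with 14–15-base spacers about 30–60 bases from the pegRNA, on either strand. Hope for a doubling at best, and recheck indels.

Support for NAG is limited and involves extra silent edits, so a lone substitution may be less selective. Your plate is the test. Don't extend this to pegRNA PAMs or other Cas9 variants.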